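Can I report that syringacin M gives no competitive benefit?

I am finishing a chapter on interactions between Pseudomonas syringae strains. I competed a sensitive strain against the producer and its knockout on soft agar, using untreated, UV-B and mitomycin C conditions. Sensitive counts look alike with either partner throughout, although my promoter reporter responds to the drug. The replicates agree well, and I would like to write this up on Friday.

Writing "no benefit" could mistake a failure of release for a useless bacteriocin. Your reporter shows that the promoter fires, but under all three conditions the protein probably stayed in the cells that made it. No dedicated lysis gene is known for it.

Add a drying cycle before you conclude anything. Let both mixtures establish on paper discs for 16 hours at 28°C, using King's B topped with 0.5% agar plus 1 mM CaCl₂. Lift the discs into an open dish inside a sealed chamber with saturated MgCl₂ for four hours. Expect around 99% of producers to die, which is probably how the protein escapes. Then set the discs, without rinsing, on fresh plates until 48 hours from inoculation. Suppression shows up only once survivors regrow.

Report log10(sensitive CFU beside knockout / sensitive CFU beside producer) for both dried and undried discs. A positive value confined to dried discs means the benefit depends on conditions. The supporting evidence involves just one strain pair and does not exclude every induction regimen, so state exactly which treatments you tried.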